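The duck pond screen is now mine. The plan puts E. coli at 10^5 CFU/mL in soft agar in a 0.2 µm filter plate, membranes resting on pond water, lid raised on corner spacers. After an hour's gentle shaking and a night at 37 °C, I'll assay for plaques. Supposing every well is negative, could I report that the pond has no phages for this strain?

Only if the wells could have produced a positive. These are tiny vented cultures standing over a reservoir, and I'd be trusting contact alone to keep them full. It doesn't reliably do so, probably because water evaporates, runs down to the lower level, or both. Soft agar under a loose cover can then give no phage even when the water beneath holds plenty. The evidence comes from one phage-host pair, but it's enough to make my blank uninterpretable.

The spacers go, then. I'll press adhesive PCR film onto every rim, leaving no vents, since phages still enter and multiply in sealed wells. I'll record volumes before and after, and run a separate reservoir spiked with a known coliphage at 10^6 PFU/mL. If volumes hold and that control amplifies well above its reservoir, I can report "none detected on this strain". Shrunken wells mean resealing and repeating.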